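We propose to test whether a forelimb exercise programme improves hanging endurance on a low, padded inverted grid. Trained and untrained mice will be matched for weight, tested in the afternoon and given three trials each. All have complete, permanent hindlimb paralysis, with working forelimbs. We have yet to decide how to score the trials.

Review: Differences in body weight could distort hang times, but the groups are matched.

Dangling hindquarters can be ambiguous, because giving up support is probably something that capable animals can afford. Healthy mice sometimes hang by their forelimbs while strong but ataxic mice keep their hindpaws attached, so treating dangling as failure can invert the comparison. That requires hindlimbs that can either hold on or let go. No mouse in either group here has that choice, so dangling simply reflects the paralysis and can't favour one group.

Use ordinary latency to fall, which measures the endurance you want. Place the forepaws on the grid, invert it gently, and time each trial to a fixed cutoff. Rest the mice between trials, and compare the groups using each animal's mean.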